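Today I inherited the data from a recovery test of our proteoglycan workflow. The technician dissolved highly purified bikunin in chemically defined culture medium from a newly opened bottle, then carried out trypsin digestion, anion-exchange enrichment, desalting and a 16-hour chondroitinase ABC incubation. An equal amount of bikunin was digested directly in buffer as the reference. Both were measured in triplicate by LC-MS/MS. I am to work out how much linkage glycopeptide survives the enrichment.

Seeing medium and anion exchange together makes me ask what else bound to the column. When cells have grown in the medium, they leave DNA and RNA that elute with the glycosaminoglycans and can hold back chondroitinase, so counting only hexasaccharides may understate recovery. But this medium came straight from the bottle, and the protein added to it was pure. There is no meaningful source of nucleic acid. I can treat this as an ordinary digest, with no need to request benzonase or build a longer modification list.

I will identify the bikunin peptide carrying the usual 993.2809 Da remnant, together with its sulfated versions at steps of 79.9568 Da. After checking the fragment spectra and retention times, I will integrate the same glycoforms in every run, including the same charge states, adducts and sulfate-loss peaks.

Dividing the mean enriched signal by the mean reference signal, adjusted for the fraction injected, gives the figure I need. I will report it with the replicate spread and call it apparent recovery, because ionization may differ between the two matrices.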